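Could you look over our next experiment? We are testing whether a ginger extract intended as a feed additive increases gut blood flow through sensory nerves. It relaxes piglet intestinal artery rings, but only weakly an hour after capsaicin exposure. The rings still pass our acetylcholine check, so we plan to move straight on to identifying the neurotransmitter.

Measure nitric oxide (NO) relaxation separately first. Keep companion rings in 10 µM indomethacin, allow 15 minutes, contract with 70 mM KCl replacing equimolar sodium, then add 100 nM acetylcholine for one minute. Compare capsaicin with vehicle at your usual interval, and confirm that an NO donor still works.

Capsaicin frees calcitonin gene-related peptide, which can nearly eliminate stimulated endothelial NO within an hour. Prostanoids take over, so your ordinary check would pass anyway. This is known from rat mesentery and needs checking in piglets. If the isolated response falls, your extract may simply need NO.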